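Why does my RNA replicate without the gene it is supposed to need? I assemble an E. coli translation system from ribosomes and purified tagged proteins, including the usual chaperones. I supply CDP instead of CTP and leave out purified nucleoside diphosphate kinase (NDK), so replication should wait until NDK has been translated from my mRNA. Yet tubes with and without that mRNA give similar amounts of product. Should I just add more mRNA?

More mRNA will not remove the background, which probably comes from host NDK in your components. Leave out trigger factor first. This chaperone is dispensable for translation, and its preparations can keep high NDK activity even after stringent repurification. Pass every remaining tagged protein through two successive affinity columns, starting with high-salt, nonionic detergent washes. Wash the ribosomes twice by pelleting from buffer containing 0.33 M KCl and 1% Triton X-100, then exchange them into low-salt buffer. Expect some loss of translation yield, and repeat your comparison with and without the mRNA.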